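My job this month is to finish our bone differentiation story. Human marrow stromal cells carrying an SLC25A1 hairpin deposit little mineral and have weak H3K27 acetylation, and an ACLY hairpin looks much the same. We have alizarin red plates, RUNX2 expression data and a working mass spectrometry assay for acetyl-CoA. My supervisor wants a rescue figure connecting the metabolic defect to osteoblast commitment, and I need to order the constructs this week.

A quick rescue with acetate and ACSS2 could make me discard a correct hypothesis. If acetyl-CoA rose and mineral stayed low, I would be tempted to call acetyl-CoA irrelevant. But an extract mixes pools that probably do different jobs. In airway basal cells with impaired citrate export, that bypass deepens the ciliation defect even though ACSS2 raises the total, while imported citrate brings partial recovery.

My main experiment should therefore put citrate back. I will check for SLC13A5, express it if it is missing, and culture the SLC25A1 knockdown with and without citrate, confirming that the level inside the cells increases. I also need hairpin-resistant wild-type SLC25A1 and transport-dead R282H at similar protein levels. Success will mean recovery of mineral and of acetylation at RUNX2.

I cannot tell from airway cells what stromal cells will do, and acetate does restore histone acetylation in some ACLY-deficient cells. I will measure the acetate in our medium, then vary ACSS2 and acetate independently in control and knockdown cultures, watching for harm as well as benefit.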